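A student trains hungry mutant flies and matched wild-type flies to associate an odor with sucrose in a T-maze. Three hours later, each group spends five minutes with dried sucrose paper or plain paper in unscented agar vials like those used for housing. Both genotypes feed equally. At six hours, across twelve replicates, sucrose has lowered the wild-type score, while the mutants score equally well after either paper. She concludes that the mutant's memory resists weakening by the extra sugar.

**1. The sugar came in unscented housing-type vials. Why does that matter?**

This is the setting in which sucrose alone weakens the memory, whether flies were trained in a maze or in vials.

**2. When would an unchanged score be misleading?**

It would mislead if the sugar had come in the T-maze or with a novel odor, because even normal flies then keep their preference.

**3. Does her conclusion stand?**

Yes. Neither condition applies, and her wild-type flies responded. She should proceed with the usual test for a genotype-by-treatment interaction.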